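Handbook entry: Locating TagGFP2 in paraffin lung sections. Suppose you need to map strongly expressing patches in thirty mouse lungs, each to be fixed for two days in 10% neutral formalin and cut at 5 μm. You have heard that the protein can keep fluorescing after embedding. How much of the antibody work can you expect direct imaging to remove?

It can remove the overnight incubation for locating bright patches, but weak expression and dim-cell counts still need antibodies. The saving is not guaranteed, because labs get different results and even abundant reporters sometimes go dark.

1. Start with a known positive block and a similarly inflamed reporter-negative lung, which reveals autofluorescence.
2. Warm the slides at about 60°C just until the wax melts. For leftover wax, try two 3-minute xylene changes, using a spare section to confirm that signal survives.
3. Rehydrate in 95% ethanol, 75% ethanol and distilled water, about 3 minutes each, to prepare for aqueous mounting.
4. Mount in antifade with DAPI to show the anatomy. Omit heat retrieval, which may quench what remains.
5. Expose just below saturation and photograph the control identically, so that brightness is comparable.
6. Immunostain the adjacent positive section to reveal missed cells. Many misses call for antibodies or frozen sections, while two blank slides call for rechecking expression and the antibody.

Once native signal exceeds the control and matches the stain, map the remaining lungs directly, reserving a neighbouring section from each.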